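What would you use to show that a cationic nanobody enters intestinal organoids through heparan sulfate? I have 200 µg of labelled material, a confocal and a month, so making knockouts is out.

I'd use heparinase digestion, with confocal measurement of internalised nanobody. It tests the cells' own heparan sulfate, whereas heparin competition alone only shows that a polyanion can intercept your protein.

Release the organoids from Matrigel with cold recovery solution, since the matrix contains heparan sulfate and traps cationic proteins. Treat them in suspension with heparinases I and III, starting around 10 mIU/mL each for two hours at 37 °C in calcium-containing, serum-free medium. Check the units, as one IU is about 600 Sigma units. Add nanobody for 30 to 60 minutes with the enzymes still present, because heparan sulfate returns within hours.

Compare untreated organoids with active enzyme, heat-inactivated enzyme, chondroitinase ABC at about 0.1 U/mL, heparin at 100 µg/mL, and a 4 °C control. Confirm digestion by loss of 10E4 staining or gain of 3G10. Reduced uptake with heparinase, but not with inactive enzyme or chondroitinase, is the convincing result.

Your 200 µg is about 13 nmol, enough for roughly 250 samples of 100 µL at 0.5 µM. Spend the first week trying 0.1 to 1 µM and validating digestion, then run three independent experiments over two weeks, leaving one spare.

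Before imaging, wash with cold heparin to remove surface nanobody. Image live if possible, since fixation can redistribute cationic proteins, with a membrane marker and a dead-cell dye. Measure intracellular signal in 15 to 20 organoids per condition at matched depth and settings, excluding the autofluorescent lumen. Coat tips and tubes with BSA so you don't lose organoids during washes.

If digestion is poor, try 25 to 50 mM sodium chlorate for 48 hours in low-sulfate medium, with a sulfate rescue, although it affects all sulfation. Surfen at 10 to 20 µM is a quicker supporting test. Ordinary organoids expose their basolateral surface, so if apical entry is your question, allow about three days in matrix-free suspension to turn them apical-out first.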